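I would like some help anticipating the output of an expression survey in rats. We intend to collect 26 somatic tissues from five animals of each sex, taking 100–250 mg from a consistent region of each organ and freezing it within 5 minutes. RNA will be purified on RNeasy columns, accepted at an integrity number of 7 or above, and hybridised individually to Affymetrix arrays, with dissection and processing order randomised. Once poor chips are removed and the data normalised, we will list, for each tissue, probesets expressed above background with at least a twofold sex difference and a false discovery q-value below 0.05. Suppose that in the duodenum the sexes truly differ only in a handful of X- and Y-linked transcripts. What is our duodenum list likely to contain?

An array measures the average abundance of each transcript in the piece of tissue you extracted. To reach your list, a probeset must differ at least twofold between the sexes, and do so consistently enough across five animals per group to survive correction for many thousands of tests. Transcripts present in one sex and absent in the other pass easily, while modest or erratic differences rarely do.

The duodenum does have one source of large, erratic differences. The rat's diffuse pancreas lies against it, and a small adhering fragment can contribute abundant digestive enzyme transcripts. To make your list, though, that contamination would have to fall almost entirely along sex lines. With a consistent sampling site and randomised dissection, this is unlikely. Fragments in one or two animals might produce a large mean fold change, but they would also inflate the variance and fail the q-value threshold.

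Your list should therefore be very short and consist essentially of the true sex-chromosome differences. Expect Y-linked transcripts such as Eif2s3y, Ddx3y and Kdm5d to be higher in males, and Xist to be higher in females, to the extent that your array has working probesets for them. The background filter should require expression in only one sex so that these are retained. Genes that escape X inactivation usually differ by less than twofold and will mostly be missed. There should be few false positives, quite possibly none.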